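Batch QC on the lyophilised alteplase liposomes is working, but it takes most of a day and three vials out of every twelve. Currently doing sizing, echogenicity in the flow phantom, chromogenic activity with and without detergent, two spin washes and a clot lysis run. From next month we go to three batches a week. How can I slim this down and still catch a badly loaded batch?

I'd make the chromogenic assay your main release test, add the inhibitor PAI-1, keep a quick sizing, and run everything from one vial. Small substrates can reach enclosed alteplase in freeze-dried echogenic liposomes, so the detergent comparison alone can undercount it, whereas PAI-1 stays outside. The phantom and clot lysis are slow and can become periodic checks.

For every batch, I'd do the following, which should take about two hours:

- Reconstitute one vial with a fixed volume and waiting time, noting the cake's appearance.
- Set aside some unwashed sample and give another aliquot a single spin in buffered saline, pH 7.4. Keep this separation, because total activity can look normal when most of the alteplase is free.
- Prepare unwashed sample and resuspended pellet with and without detergent. Incubate half of each with a two- to fourfold molar excess of active PAI-1 for five minutes.
- Assay these and the supernatant on one plate. Run duplicates, with alteplase standards in matching detergent.
- Measure size while the plate reads.

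Judge loading by the activity in the lysed pellet, both per vial and as a fraction of the total. That includes surface-bound enzyme, so take the fraction surviving PAI-1 without detergent as enclosed. Detergent plus PAI-1 should leave almost nothing. Pellet plus supernatant should come within about 15 to 20% of the total, which gives you a handy check on the assay itself.

Substrate access varies between preparations, so check yours. If lysis clearly raises activity against matched standards, calculate the enclosed fraction as 1 − (intact − intact with PAI-1)/lysed.

Run the full panel on one batch a week at first, dropping to monthly if results stay steady. Repeat it after a new lipid or alteplase lot, a process change or an unusual freeze-drying run. Loading won't predict echogenicity, so for batches going into ultrasound experiments, image leftover sample in a static tube at fixed settings, promptly after reconstitution.

Before switching, check your records for any batch that passed on activity and size but failed something else, and keep whichever test caught it. Then run both versions on three to five batches to set limits, since one spin leaves more free enzyme than two. Include a deliberately poor sample, such as empty liposomes spiked with free alteplase just before testing, to confirm that it fails. If carryover masks it, restore the second wash.

Reserve a second vial unopened for borderline results. Most batches will then cost you just one in twelve.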